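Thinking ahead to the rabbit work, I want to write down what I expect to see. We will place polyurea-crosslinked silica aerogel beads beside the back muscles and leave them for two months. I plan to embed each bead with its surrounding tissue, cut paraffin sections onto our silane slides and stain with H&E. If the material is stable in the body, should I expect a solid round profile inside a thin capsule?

I might see an empty ring even if the bead is perfectly stable. In 5 µm paraffin sections of rat tissue, this aerogel readily comes away early in H&E because it sticks poorly to silane, as it does to poly-L-lysine and Superfrost. Egg albumin-coated glass keeps it there. For rabbit tissue, I need to check both the loss and the remedy.

I'll take a block with a bead showing and lay several consecutive sections alternately on silane and albumin. They will dry and stain side by side, and I'll look for the bead before removing the wax and again under the coverslip.

A bead missing at the first look sends me back to cutting and transfer. One that lasts only on albumin means I switch, and one that lasts on both means silane is fine. If both lose it, I need more than albumin.

I won't call an empty ring degradation on its own. I'll get albumin slides now and run this check before cutting the other rabbit blocks.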